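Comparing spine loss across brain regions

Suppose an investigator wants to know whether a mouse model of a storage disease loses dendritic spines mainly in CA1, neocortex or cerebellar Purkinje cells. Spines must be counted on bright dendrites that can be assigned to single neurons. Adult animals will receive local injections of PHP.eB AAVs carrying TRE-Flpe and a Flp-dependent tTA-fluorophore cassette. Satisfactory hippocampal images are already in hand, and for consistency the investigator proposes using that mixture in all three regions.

Each bright neuron in such images arises when leaky Flpe from the driver recombines an amplifier vector and starts tTA feedback. Genome copy number, promoter activity and leakiness differ between cell types. A hippocampal mixture may thus leave almost no Purkinje cells to measure, making the regional comparison impossible.

Aim for comparable sparseness by giving each region its own driver:amplifier ratio. Start at 1:10,000–1:1,000 for CA1, 1:300 for cortex and 1:30 for Purkinje cells. The ratio equals (driver titre × volume ÷ dilution factor) ÷ (amplifier titre × volume).

With equal titres, combine 3 µl of amplifier, 1 µl of diluted contrasting marker and 1 µl of driver diluted 1,000-, 100- or 10-fold, respectively. Keep the amplifier concentrated, because activation falls nonlinearly with genomes per cell.

Pilot about threefold more and less driver too, particularly as the cerebellar value has little supporting evidence. Inject about 250 nl, and after three weeks count labelled cells among marker-positive targets. Select ratios that give separable arbors slightly off centre, then use each region's ratio in both genotypes before comparing spine densities.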